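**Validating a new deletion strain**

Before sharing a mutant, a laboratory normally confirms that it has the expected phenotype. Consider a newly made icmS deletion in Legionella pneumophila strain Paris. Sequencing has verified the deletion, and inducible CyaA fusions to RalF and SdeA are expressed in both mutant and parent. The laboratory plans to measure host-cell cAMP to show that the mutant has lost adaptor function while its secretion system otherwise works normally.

Perform this check on late exponential cultures. In established laboratory backgrounds, cells lacking IcmS lose the coupling protein DotL to the ClpAP protease as they enter stationary phase. Export of adaptor-independent RalF then declines too. With the motile, post-exponential cultures customary for infections, a correctly built mutant could be discarded as generally defective. Growing the parent to the same phase offers no protection, because the parent retains DotL.

The timing should not be assumed to carry over to another background. Follow both Paris strains from early exponential into stationary phase, taking hourly density readings and immunoblotting equal cell amounts for DotL. Use this curve to choose the harvest point, since optical densities differ between instruments.

For the assay, add IPTG to early exponential cultures at a concentration that yields similar, detectable fusion levels. Induce for roughly 2.5 hours, treating that duration as a starting point. Collect the bacteria while they are still multiplying and the mutant has as much DotL as its parent. If the schedule is tight, bring induction forward. These younger cells can deliver the reporter because Dot/Icm is already functional and the inducible promoter provides the substrate.

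Wash the bacteria, centrifuge equal numbers onto differentiated U937 cells, and determine cAMP after one hour. Include a secretion-deficient strain to define background, and compute:

Relative export = (mutant cAMP − background) / (parent cAMP − background).

A sound adaptor mutant should give a value close to one for RalF and a much smaller value for SdeA. If both are low despite equal expression, repeat with younger cultures before rejecting the clone. Overproducing DotL provides a further check, as it should relieve a defect caused by DotL loss.

This schedule is intended for inducible reporters in adaptor mutants. Routine infections still use motile cultures, and many natively expressed effectors appear only near stationary phase.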